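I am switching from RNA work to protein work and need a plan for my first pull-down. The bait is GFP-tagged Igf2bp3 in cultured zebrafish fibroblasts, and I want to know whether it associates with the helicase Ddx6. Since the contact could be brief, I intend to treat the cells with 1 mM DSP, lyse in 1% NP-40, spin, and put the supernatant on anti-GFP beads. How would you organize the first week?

Spend the first days finding a dose that leaves your bait in the supernatant. In a cultured human cell line, 0.5–1 mM DSP sends most of an N-terminal fragment of FMRP, another RNA-binding protein, into the pellet, whereas about 10 µM largely preserves its solubility. Treat the same loss as a possibility for your fish protein, because beads cannot catch what the spin has removed.

Give matched, washed dishes no DSP, 10 µM or 1 mM in PBS for 30 minutes at room temperature. Quench for 15 minutes with 20 mM Tris, pH 7.5, lyse cold and spin. Blot equal proportions of supernatant and pellet for GFP under reducing conditions.

Keep 1 mM if Igf2bp3 stays soluble. Bait that pellets even without DSP calls for a different lysis. Should it pellet only after crosslinking, titrate over 0.5–100 µM.

Finish the week with two pull-downs, one without DSP and one at the dose that kept the bait soluble. Adopt that dose if it brings down more Ddx6, and otherwise try an intermediate dose or leave DSP out.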